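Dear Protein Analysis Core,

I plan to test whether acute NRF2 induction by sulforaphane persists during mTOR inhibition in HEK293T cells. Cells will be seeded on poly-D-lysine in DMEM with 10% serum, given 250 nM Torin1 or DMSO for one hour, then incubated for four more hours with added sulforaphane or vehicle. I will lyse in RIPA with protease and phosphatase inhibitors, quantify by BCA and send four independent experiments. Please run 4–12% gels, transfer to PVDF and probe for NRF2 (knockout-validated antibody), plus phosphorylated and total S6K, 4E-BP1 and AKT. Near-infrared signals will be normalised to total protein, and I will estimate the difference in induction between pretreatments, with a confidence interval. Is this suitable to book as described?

Thinking through these five hours from inside the cell, I expect Torin1 to suppress both mTOR complexes during the first hour, with cap-dependent translation falling. Sulforaphane then modifies KEAP1, allowing newly made NRF2 to escape degradation. Because accumulation depends on fresh synthesis, Torin1 could blunt induction simply by slowing translation. That would complicate a claim about specific signalling to KEAP1, but you are asking whether induction persists, and reduced synthesis would be a legitimate part of the answer.

I next wonder whether the cells are still inhibited and still responding at harvest. Sulforaphane is added to the existing medium, so Torin1 remains present, and 250 nM should hold for this period. Phosphorylated S6K and 4E-BP1 will report on mTORC1, while AKT, assuming the usual Ser473 site, will report on mTORC2. These blots should also reveal any effect of sulforaphane itself on the pathway. Four hours is a sensible window for NRF2 accumulation, and it leaves limited time for growth differences or autophagic KEAP1 turnover to dominate.

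Could the signal disappear during collection? NRF2 is short-lived, but there is no trypsinisation, sorting or drug-free recovery here during which cells could reset. Ordinary prompt, cold lysis in RIPA with inhibitors should preserve it and recover the nuclear pool adequately. Poly-D-lysine should limit the loss of these loosely attached cells during rinsing.

Finally, I consider the measurement. NRF2 runs above its predicted mass and attracts misleading bands, which your knockout-validated antibody addresses. Total protein is a suitable denominator because the bulk pool changes little in five hours. Basal NRF2 may be faint, making fold changes unstable, but each pretreatment has its own vehicle control, so you can estimate the difference in induction without dividing by a weak band.

I am fairly confident that none of these risks undermines the comparison, and I would book it as described. The result should show how much NRF2 protein induction remains during acute mTOR inhibition at this time point.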